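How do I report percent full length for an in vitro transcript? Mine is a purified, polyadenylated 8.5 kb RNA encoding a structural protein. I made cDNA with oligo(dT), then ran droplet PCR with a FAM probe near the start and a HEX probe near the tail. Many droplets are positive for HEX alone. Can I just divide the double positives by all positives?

That ratio counts unfinished cDNAs as broken RNA, and chance pairings as whole molecules. Put the RNA directly into one-step RT-ddPCR, which can come close to electrophoresis even around 9 kb.

Convert the FAM-positive, HEX-positive and any-positive fractions to concentrations with λ = −ln(1 − p). Linked copies equal λFAM + λHEX − λany. Dividing by λHEX gives the share of 3′-bearing molecules spanning both assays.

One-step can also miss regions, and nobody knows why experience varies among labs. Before reporting, confirm that you recover the expected value from similarly long RNA of known integrity.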